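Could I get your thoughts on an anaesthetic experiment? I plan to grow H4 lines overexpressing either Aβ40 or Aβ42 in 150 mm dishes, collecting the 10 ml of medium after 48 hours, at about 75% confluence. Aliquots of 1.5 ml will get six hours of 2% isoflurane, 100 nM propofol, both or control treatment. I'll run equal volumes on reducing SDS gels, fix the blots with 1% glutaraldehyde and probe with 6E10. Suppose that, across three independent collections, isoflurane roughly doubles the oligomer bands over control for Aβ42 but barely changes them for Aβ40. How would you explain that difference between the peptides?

I start with what is in the tube. The medium is treated after collection, so, assuming it is free of cells, isoflurane cannot be changing secretion or APP processing. It must be acting on peptide already present. Aβ42 has two extra hydrophobic residues, isoleucine and alanine, which make it nucleate much more readily than Aβ40 and form more stable assemblies.

Could the gel be creating the effect? SDS can itself generate small Aβ42 oligomers, but control and treated aliquots contain the same starting medium and meet the same SDS. That background alone would not give a reproducible doubling. SDS also dissociates loose assemblies, and glutaraldehyde applied to the blot comes too late to preserve them. I am therefore reading SDS-resistant species, and a fragile Aβ40 response could go unseen. That limits the wording without undoing the difference in those species.

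I also wonder about concentration, since equal volumes from two lines need not hold equal amounts of peptide. For that to explain the pattern, Aβ40 would have to be much scarcer or near the detection limit. Nothing here suggests that, as Aβ40 is usually secreted and recovered at least as well as Aβ42. The 6E10 antibody recognises an N-terminal sequence common to both, so the monomer bands offer a rough check, and each peptide is compared with its own control.

My explanation would be Aβ42's greater intrinsic tendency to aggregate. Isoflurane, a small hydrophobic molecule, plausibly favours contacts between hydrophobic segments or stabilises early assemblies. That nudge is enough to increase stable Aβ42 oligomers within six hours, while the more soluble Aβ40 forms few additional ones. I would report that isoflurane preferentially increases SDS-resistant Aβ42 oligomers under these conditions, offering the C-terminal mechanism as the likely interpretation and leaving open whether Aβ40 forms weaker assemblies.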